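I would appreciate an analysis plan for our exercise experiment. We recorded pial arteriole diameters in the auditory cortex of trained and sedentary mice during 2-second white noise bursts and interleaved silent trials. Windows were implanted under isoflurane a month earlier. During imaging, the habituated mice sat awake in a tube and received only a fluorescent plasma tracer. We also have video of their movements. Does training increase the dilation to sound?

Your recordings suit the standard analysis. Drug suppression is a worry when mice are imaged under chlorprothixene, which can remove most dilation yet leave wide-field calcium apparently normal. Where immobilising drugs are unavoidable, about 1% isoflurane alone is the alternative. Your animals were awake, and surgical anaesthesia from a month ago has long cleared, so nothing needs repeating.

1. Use the video to exclude trials with substantial movement, applying the same rule to both groups.
2. Select arterioles of comparable resting size within the sound-responsive region.
3. Align each vessel's trials to sound onset and average them.
4. Compute 100 × (peak diameter − baseline diameter) / baseline diameter, using your usual awake peak window.
5. Average within each mouse and compare the groups, also reporting resting diameter, onset and time to peak.

Reports on these drug effects are mixed, and response sizes differ between setups, so check that sedentary mice dilate clearly more to sound than during silence. You can then interpret the group comparison in the ordinary way.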